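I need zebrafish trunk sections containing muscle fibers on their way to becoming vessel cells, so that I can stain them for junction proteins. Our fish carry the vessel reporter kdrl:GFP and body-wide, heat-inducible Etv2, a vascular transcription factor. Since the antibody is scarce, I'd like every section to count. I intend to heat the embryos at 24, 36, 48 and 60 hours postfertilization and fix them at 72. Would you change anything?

Drop the last three shocks. In this line, one induction leaves reporter-positive fibers at 72 hours, but four at 12-hour intervals leave none, for reasons still unclear. You would spend your antibody on sections without the cells you want. Days of continuous ETV2 do generate early vessel cells in some human cultures, where brief and sustained exposure are worth comparing, but your embryos need just one pulse. Heat them to 38.5°C for 30 minutes at 24 hours, return them to 28.5°C, and fix those with green fibers at 72.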